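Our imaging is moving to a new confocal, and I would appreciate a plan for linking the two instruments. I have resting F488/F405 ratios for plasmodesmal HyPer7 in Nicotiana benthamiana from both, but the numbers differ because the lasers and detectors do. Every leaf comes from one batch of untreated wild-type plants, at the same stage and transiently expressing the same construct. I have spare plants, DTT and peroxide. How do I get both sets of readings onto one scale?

The usual approach is to give each group its own DTT minimum and peroxide maximum, and its flaw is that DTT can oxidise HyPer7 in plants with altered redox balance. In salicylic-acid-depleted or peroxidase-overexpressing tissue, the minimum can come out too high and distort the comparison. Your two groups, however, are the same untreated wild type and differ only in the microscope. DTT gives a sound minimum at wild-type plasmodesmata in this species, so use the standard calibration.

1. Keep the laser powers, detector gains and emission windows that you used for the resting images on each confocal. Endpoints apply only to the settings at which they were recorded.

2. Use spare leaves of the same stage and time after transformation, and divide them between the instruments. Subtract background from both channels before forming ratios.

3. Infiltrate 10 mM DTT and image at three minutes, with your routine mock alongside. Expect the ratio to fall by somewhat less than half. The mean DTT ratio on each instrument is its Rmin.

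4. Infiltrate separate leaves with 10 mM peroxide to obtain each instrument's Rmax. Include a 0.1–10 mM series to confirm saturation, which you can expect by about 1 mM. Image at roughly three minutes, because the response can wane over ten minutes even with peroxide still present. Make sure the brighter 488 nm signal does not saturate the detector.

5. Convert each resting ratio, R, with 100 × (R − Rmin)/(Rmax − Rmin), using the endpoints from the confocal that recorded it.

6. Check that the mean resting ratio sits between the endpoints on both instruments. The scaled values should agree within plant-to-plant variation. If they do not, look at background subtraction, detector linearity and timing.

Describe the result as an operational oxidation index. It does not measure peroxide concentration, and a true oxidised fraction would also need complete endpoints and correction for changing 405 nm brightness.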